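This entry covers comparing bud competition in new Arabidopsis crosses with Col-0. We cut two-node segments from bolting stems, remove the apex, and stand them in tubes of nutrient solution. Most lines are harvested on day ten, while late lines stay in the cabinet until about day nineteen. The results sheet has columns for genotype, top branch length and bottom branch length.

Confirm that two branches grew simultaneously before recording weak competition.

1. Measure both buds daily, because harvest lengths conceal a leader that stopped while its inhibited neighbor caught up.
2. Draw each segment's day-by-day path of top versus bottom length. Concurrent growth runs diagonally, whereas a handover follows one axis and then veers inward.
3. Count handovers per genotype, especially in extended runs, since frequent ones make strong competitors look weak.
4. Trust the final index, longer length divided by summed length, only where handovers are absent, because catch-up drags it toward 0.5.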